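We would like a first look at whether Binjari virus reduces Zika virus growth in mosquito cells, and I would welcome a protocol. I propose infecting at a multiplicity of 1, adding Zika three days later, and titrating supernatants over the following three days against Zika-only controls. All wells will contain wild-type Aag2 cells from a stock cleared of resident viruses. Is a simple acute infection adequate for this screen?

It is. Acute infection becomes misleading in cells without functional RNA interference, such as C6/36 or Ago2-knockout Aag2, where Binjari virus removes more than half of the viability in about four days. Your cells are wild-type Aag2, with that pathway intact. On your schedule they lose about a quarter of their viability but show no visible damage, and final Zika suppression resembles that in persistently infected cultures. The ordinary design will serve.

1. Seed all wells from one suspension at the same density. Allow triplicates for Binjari followed by Zika, Zika alone, Binjari alone and no virus.
2. Add Binjari at a multiplicity of 1 to the appropriate wells. Give the others a mock inoculum and the same medium changes, so that handling is equal.
3. After three days at 28 °C, look over the monolayers as you normally would. Give both challenge groups the same Zika dose, under your approved containment procedures.
4. Remove the inoculum, wash, and add fresh medium. Keep a starting sample to show how much input virus remains.
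5. Collect supernatant daily for three days, storing all samples in the same way.
6. Titrate on Vero cells. Binjari does not replicate in vertebrate cells, so the plaques will represent Zika. The Binjari-only samples provide a negative control.
7. For each day, subtract the mean log10 titre of the doubly infected wells from that of the Zika-only wells. This is the log reduction.
8. Repeat with independently prepared cultures, and report the reductions with confidence intervals and the assay's detection limit.

Expect a smaller effect than the near-complete block associated with acutely infected C6/36 cells. A modest reduction does not mean that the assay has failed. Run the screen as you proposed, and read a reproducible drop as suppression of Zika by prior Binjari infection.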